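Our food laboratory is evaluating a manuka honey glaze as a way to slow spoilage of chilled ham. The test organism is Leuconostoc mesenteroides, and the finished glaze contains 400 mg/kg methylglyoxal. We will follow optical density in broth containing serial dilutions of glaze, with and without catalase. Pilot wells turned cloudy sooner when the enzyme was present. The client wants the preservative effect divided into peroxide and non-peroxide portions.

A glaze-free reference will be prepared from artificial honey, matched for sugars and containing 400 mg/kg methylglyoxal (MGO). It will receive the same dilutions and catalase treatments as the glaze. This is essential because catalase can reduce inhibition by MGO alone, which would inflate the peroxide portion. Untreated, catalase-only and sugar-only wells will also be run.

Dilute manuka mainly postpones growth, so we will record for 24 hours and interpolate when each well reaches 10% of the untreated maximum blank-corrected density. Delay is that time minus the time for broth with matching catalase treatment. Wells that never cross will be listed separately.

At each dilution, P will be the delay catalase removes from the glaze, and R the delay it removes from the reference. The peroxide fraction will be given as roughly (P − R)/D to P/D, where D is the glaze's delay without enzyme. No peroxide contribution will be claimed unless P exceeds R beyond replicate error.

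Since this range is unvalidated, we will also measure peroxide in diluted glaze. If growth proves all-or-nothing, we will compare minimum inhibitory concentrations instead.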